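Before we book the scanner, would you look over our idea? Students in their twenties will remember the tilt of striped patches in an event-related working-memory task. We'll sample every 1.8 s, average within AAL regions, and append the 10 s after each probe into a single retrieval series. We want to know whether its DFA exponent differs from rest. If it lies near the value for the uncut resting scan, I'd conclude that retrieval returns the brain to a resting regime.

Splicing itself would push you towards that conclusion. In these experiments it generally raises the exponent above the intact task value, and with rest segmented too, most of the task-rest gap goes. Closeness to uncut rest therefore says nothing reliable about cognition. Collect enough rest to match your retrieval series in length, divide it into nonoverlapping 10 s pieces, and shuffle them. Fit both series by quadratic DFA across identical small scales. Then test retrieval against that shuffled baseline, globally and in each region, and drop the claim about a resting regime.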